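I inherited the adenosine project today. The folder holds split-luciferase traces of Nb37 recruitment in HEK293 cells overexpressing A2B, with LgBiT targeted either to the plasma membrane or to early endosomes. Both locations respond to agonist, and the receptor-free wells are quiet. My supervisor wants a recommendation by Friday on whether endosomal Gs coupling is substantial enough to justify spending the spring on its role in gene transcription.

My recommendation depends on whether that endosomal light represents Gs. Nb37 also responds to Gq/11 activation, and for A2B I should expect most of the endosomal response to depend on Gq/11. Integrating the existing traces could send us after the wrong G protein. Quiet receptor-free wells are no comfort, because both signals need the receptor.

I need a new run with Gq/11 blocked by YM-254890, separately for each location, since one correction factor will not fit both.

1. Roughly 24 hours after transfecting, I will wash, detach and pellet each batch at 500 × g for 3 minutes.
2. My resuspension buffer will contain 5 µM coelenterazine-h, 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂.
3. **Half of each batch gets 1 µM YM-254890, which stays in until the last reading.** The rest gets 0.1% DMSO to match.
4. I will load white plates at 100 µL per well and hold them at 37°C for 30 minutes.
5. After 5 minutes of baseline, sampled twice a minute, I will give wells from each half agonist or vehicle and follow them for 30 minutes.
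6. With each signal L scaled to its well's mean baseline L₀, I will find ΔLum = mean(L/L₀, agonist) − mean(L/L₀, vehicle) within each pretreatment.

What survives the inhibitor is my Gs component. Subtracting it from the DMSO response approximates the Gq/11 part, subject to crosstalk. I will overlay complete traces before taking areas. If the surviving signal is small, I can check that it disappears in inhibitor-treated Gαs/Gαolf double-knockout cells.

I will back the transcription project only if a reproducible endosomal response remains, noting that native receptor levels could behave differently.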